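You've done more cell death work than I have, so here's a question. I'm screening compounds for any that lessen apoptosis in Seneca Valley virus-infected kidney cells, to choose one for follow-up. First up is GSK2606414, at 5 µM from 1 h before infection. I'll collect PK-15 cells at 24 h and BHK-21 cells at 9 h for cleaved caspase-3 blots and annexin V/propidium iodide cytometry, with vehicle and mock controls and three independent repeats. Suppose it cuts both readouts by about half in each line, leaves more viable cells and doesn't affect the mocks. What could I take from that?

You could take it as a real hit: at 5 µM, GSK2606414 lessens apoptosis in infected cultures of both lines, and it would be a good candidate for follow-up.

I'd believe it because caspase-3 cleavage and annexin V staining report different steps, and they'd agree across two lines and three repeats. Sometimes apoptotic markers fall because cells have died another way, but you'd have more viable cells, which argues against that. The unchanged mocks also tell you the compound isn't simply toxic or shifting the baseline.

What gives me a moment's pause is the dose. This is sold as a PERK inhibitor, but 5 µM is well above what PERK inhibition needs, and it also inhibits RIPK1 and some other kinases. And since it goes on before the virus, it might protect by reducing infection. Would either change your decision, though? They would matter if you were claiming that PERK drives the apoptosis. You're asking for any compound that lessens it, and one working through another kinase or by holding back the virus qualifies just as well. Those are explanations of how the hit works, and they don't make the protection less real.

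So I'd record it as roughly halving apoptosis at 24 h in PK-15 and 9 h in BHK-21, and rank the other compounds against it. If it comes out on top, start the follow-up with a dose response and virus titres.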